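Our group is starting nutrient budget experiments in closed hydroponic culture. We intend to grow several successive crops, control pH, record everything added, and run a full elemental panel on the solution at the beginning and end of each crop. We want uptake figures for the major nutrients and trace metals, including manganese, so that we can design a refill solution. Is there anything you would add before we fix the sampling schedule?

Add tissue analysis at every harvest. Solution measurements estimate most nutrients within about 10%, but they can credit plants with double their real manganese uptake. Some systems show no gap and others lose over half, even with chelated Mn, stable pH and otherwise balanced budgets. Nobody has established why, so measure your own.

Divide plants into young leaves, mature leaves, roots and any other organs. Dry, weigh and analyze each, then add up mass times concentration to obtain uptake. Measure the roots instead of assuming they explain a shortfall.

Analyze fresh solutions too, and count pH adjusters among the inputs. For each element, add uptake to the amount still dissolved and divide by total input. If manganese alone falls well below 90%, report its remainder as unaccounted for. For any crop lacking tissue data, give depletion as an undiscounted upper limit.

Set refill concentration in mg/L to target whole-plant concentration in mg/g times dry mass produced per liter transpired, roughly 3 g/L for greenhouse lettuce at ambient carbon dioxide. Increase manganese only when tissue shows a need.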